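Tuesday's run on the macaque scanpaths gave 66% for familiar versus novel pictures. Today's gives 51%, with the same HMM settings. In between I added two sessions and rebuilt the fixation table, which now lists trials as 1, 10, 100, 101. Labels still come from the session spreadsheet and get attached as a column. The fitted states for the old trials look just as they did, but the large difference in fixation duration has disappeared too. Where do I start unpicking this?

Start with the labels, which are very likely attached to the wrong trials. The order 1, 10, 100, 101 means the trial IDs are being sorted as text, while the spreadsheet presumably runs 1, 2, 3. Attaching that column by position effectively shuffles familiar and novel. That would leave the fitted states intact while erasing both the decoding and the duration difference.

To confirm it, look up trials 10, 100 and 101, plus a dozen others, and compare their labels in the analysis table with the spreadsheet. Then convert the IDs to numbers and join on animal, session and trial. Sorting alone is fragile, since one dropped trial shifts everything after it. Make the script stop if any trial lacks exactly one matching label.

Next, analyse only Tuesday's sessions. Check fixation duration first, because it needs no refitting. That difference should return, followed by accuracy near 66%. If not, compare the old and rebuilt tables trial by trial, and check that the HMM feature rows follow the same order as the labels.

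Once Tuesday's result is back, add the new sessions one at a time. If either pulls it down, check that session for reversed label codes or offset trial numbers.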